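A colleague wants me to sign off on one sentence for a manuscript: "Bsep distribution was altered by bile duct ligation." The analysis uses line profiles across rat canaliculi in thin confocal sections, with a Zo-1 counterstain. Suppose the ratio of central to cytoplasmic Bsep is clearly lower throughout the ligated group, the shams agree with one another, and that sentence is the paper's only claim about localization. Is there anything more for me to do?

The fall is already clear, and the claim is only that the distribution changed. That settles how much work is needed, because center/cytoplasm does detect Bsep redistribution in ligated rats. Its shortcoming is that it separates the groups less strongly than a ratio taken at the tight junctions.

I would care about that if the difference were borderline, or if we were choosing the most sensitive endpoint for a new experiment. Then I would take top-ranked, automatically selected profiles and divide Bsep at the Zo-1 peaks by Bsep in the neighboring cytoplasm, or use whole-profile variance for lines placed manually. I would also question a negative result from center/junction, which misses this change, or from inside/total, which misses it on hand-drawn lines.

None of that describes this manuscript. A measure capable of seeing the effect shows it consistently across animals, and a wider gap between groups would leave the sentence exactly as written. I will keep the center/cytoplasm analysis and approve the sentence.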